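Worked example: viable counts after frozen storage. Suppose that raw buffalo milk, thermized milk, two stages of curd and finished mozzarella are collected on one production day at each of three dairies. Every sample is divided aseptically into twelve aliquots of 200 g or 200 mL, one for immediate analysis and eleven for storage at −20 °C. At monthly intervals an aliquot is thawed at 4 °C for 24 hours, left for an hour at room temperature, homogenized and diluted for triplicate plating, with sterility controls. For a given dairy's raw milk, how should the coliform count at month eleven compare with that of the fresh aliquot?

Coliforms are Gram-negative rods that tolerate storage at −20 °C rather poorly. Ice formation and concentrated solutes damage their membranes, killing some cells and leaving others too injured to grow on bile-containing selective agar. Milk fat and protein give only partial protection. Thawing should restore little of the loss, since the aliquot stays cold for a day and warms only partly in the final hour.

Could a single collection give a misleading baseline if hygiene varies through the year? That would matter if fresh milk were collected each month, but all twelve aliquots come from the same sample. Whether that day was unusually clean or dirty, the fresh count measures the population that went into the freezer, and later events at the dairy cannot affect it.

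The month-eleven count should therefore be clearly lower than the fresh count. As a rough estimate, it may fall by a log or more, depending on the strains present, and lightly contaminated milk may drop below the detection limit.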